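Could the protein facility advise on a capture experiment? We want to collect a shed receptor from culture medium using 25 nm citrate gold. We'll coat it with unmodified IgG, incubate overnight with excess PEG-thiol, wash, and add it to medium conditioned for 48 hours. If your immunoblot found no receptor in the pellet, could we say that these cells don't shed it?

Your capture reagent and your blocker both rely on one support. Flooding a shared resource with a new component can disable whatever was already using it. In fly wings, for instance, overproducing an active receptor can suppress a related receptor's signal, probably by monopolising a partner that both require.

Here the resource is gold, and PEG-thiol may take it from the IgG. The pellet would then lack receptor however much the cells had shed, so a negative blot wouldn't support your claim.

Coating first is no guarantee: adsorbed antibody can sink to undetectable levels after a night in excess thiol and washing. Displacement is the probable explanation, but the record across labs is uneven, so please check your own particles. We suggest fastening the IgG through sulfur, which keeps roughly half the input. React it with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate at 2.5 linkers per protein, overnight at 4 °C and pH 8.6. Add about ten IgGs per particle for two hours before backfilling. Send us washed particles made with and without linker so that we can measure their antibody, and include medium spiked with receptor to confirm capture.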